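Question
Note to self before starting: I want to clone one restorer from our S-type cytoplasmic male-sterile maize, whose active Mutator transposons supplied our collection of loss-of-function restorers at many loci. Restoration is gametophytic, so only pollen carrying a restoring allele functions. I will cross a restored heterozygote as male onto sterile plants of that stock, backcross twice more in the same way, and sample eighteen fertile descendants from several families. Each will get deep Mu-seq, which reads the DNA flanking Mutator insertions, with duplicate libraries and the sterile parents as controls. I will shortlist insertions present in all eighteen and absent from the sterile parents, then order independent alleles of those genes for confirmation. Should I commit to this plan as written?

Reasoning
The logic of the cross is attractive. Only restoring pollen functions, so every offspring should inherit the restorer, while unlinked insertions are progressively lost. Tightly linked passengers will persist, but independent alleles will sort those out. Poor detection of an insertion is largely covered by deep, duplicate libraries. The restorer might not be tagged at all, although its origin makes a Mutator insertion a reasonable bet.

The weaker assumption is that the same restorer is followed throughout. The sterile stock is also the mutagen that produced the collection, and it replenishes active Mutator at every cross. Because loss of function at many loci restores fertility, the target for fresh mutations is large. Any new restorer arising in a pollen lineage passes exactly the same selection as the original.

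A new restorer can also enter through an egg. The resulting plant carries two, and if they are unlinked, a third of its functional pollen lacks the original. Its offspring are nevertheless all fertile, so nothing obvious marks the substitution. Sequencing the sterile parents would not prevent this, and duplicate libraries would simply confirm that the original insertion was missing.

The frequency of such replacement cannot be calculated from the facts given, and most lineages may well stay true. However, the filter demands perfection. A single fertile descendant carrying a different restorer removes the real gene from the shortlist, and one switched father could affect much of a family. Three generations of work could then end in an empty list, or in orders for the wrong genes.

The plan should therefore be amended before crossing begins. Use a non-restoring, Mutator-inactive line with S cytoplasm as the female in all three crosses, retaining those parents as sequencing controls. Since active elements can still travel with the male, rank insertions by how consistently they occur within and across families instead of requiring all eighteen. An insertion missing from one plant or one branch remains a candidate, and the best-ranked genes go forward to confirmation with independent alleles.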